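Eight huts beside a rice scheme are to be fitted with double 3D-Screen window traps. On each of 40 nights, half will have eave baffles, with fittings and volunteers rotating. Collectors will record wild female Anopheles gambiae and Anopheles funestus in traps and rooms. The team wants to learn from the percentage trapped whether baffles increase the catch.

Let E females enter a hut. A fraction a is collected from the trap, a fraction b is collected from the room, and the rest leave or are missed. Then T = aE and R = bE, giving

share = T/(T+R) = a/(a+b).

E has cancelled, although catch depends on it. The share therefore cannot tell you how many were caught. With these traps at one Tanzanian site, it is known that the anopheline share can climb about 20 points without a detectable gain. Other labs' findings are mixed, so examine your own counts.

The quantity that answers the question is Q = mean baffled T / mean open T. Estimate it with a confidence interval, adjusting for hut, volunteer and night, and repeat for R and the total. Keep the species apart, as funestus catches may sometimes rise.

Because E is unmeasured, these ratios leave it unsettled whether baffles simply restrict entry or divert more of the entrants into the trap. They are enough for the practical choice: credit baffles with a larger catch only for species whose interval for Q sits above one.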